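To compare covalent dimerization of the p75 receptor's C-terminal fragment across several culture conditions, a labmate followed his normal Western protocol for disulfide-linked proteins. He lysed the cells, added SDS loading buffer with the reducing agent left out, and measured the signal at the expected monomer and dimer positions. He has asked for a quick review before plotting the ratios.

Look at the whole lanes first. Reductant-free p75-CTF can form a smear, probably of aggregated protein, leaving too little monomer in the denominator. If so, repeat the blot with 1% β-mercaptoethanol in every sample, holding heating and time in buffer constant. The Cys257 link in the transmembrane segment withstands enough of this reagent to resolve the smear, but ordinary 5% buffer puts it at risk. Support for exactly 1% is thin, so try 0%, 1% and 5% on one lysate, spaced apart, and confirm that monomer sharpens while dimer stays.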